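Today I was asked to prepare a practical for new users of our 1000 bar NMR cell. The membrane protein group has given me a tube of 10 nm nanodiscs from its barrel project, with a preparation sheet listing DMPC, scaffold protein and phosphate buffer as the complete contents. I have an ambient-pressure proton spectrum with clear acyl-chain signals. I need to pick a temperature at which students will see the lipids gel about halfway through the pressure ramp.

My first question is whether anything spans the bilayer. A barrel in a disc this small could hold off gelation by around 600 bar, and I would have to run roughly 10 °C colder to compensate. The only protein on this sheet is the scaffold, which wraps around the rim of every such disc. These are empty discs, so I can use the usual protein-free numbers.

I want a midpoint near 500 bar. Rearranging P ≈ s(T − Tm), with a slope of 60 bar/°C and a melting temperature of 25 °C, gives T ≈ 25 + 500/60, or about 33 °C. Cooling to 25 °C would leave this sample already halfway through its transition before we touched the pump.

I will set 33 °C and have the students collect a proton spectrum every 100 bar, allowing 15 minutes for each step to settle. They can plot acyl-chain intensity and find the sigmoidal inflection. If time allows, we will repeat at 35 °C, where it should move up by roughly 120 bar.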